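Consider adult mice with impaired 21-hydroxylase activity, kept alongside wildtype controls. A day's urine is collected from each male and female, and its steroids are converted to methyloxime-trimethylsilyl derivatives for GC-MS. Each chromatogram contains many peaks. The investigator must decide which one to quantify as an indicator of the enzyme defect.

Quantify tetrahydroprogesterone with three added hydroxyls. Without adrenal CYP17A1, the block accumulates progesterone (mass 314). Reduction adds four hydrogens, giving 318. Mouse hydroxylation, which human analogy underestimates, adds three oxygens, probably at positions 6, 11 and 16, giving 366. Derivatizing one ketone (+29) and four hydroxyls (+288) predicts 683, fragmenting to 652 and 562.

Locate this mutant-enriched peak in same-sex full-scan comparisons, distinguishing it from tetrahydrocortisol by spectrum and retention index. It serves both sexes, whereas tetrahydrocorticosterone, already undetectable in wildtype males, visibly falls only in females. Evidence is narrow, so verify it in independently genotyped animals.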